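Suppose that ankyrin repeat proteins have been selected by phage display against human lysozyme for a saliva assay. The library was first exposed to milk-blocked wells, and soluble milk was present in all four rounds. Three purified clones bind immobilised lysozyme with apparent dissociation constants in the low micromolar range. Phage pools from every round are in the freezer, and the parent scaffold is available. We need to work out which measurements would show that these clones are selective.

Start with how a clone reaches the final pool. Its recovery depends on the chance of escaping milk multiplied by the chance of then being retained on lysozyme. In a simple equilibrium model, the fraction escaping a competitor is 1/(1 + A/Kd), where A is the concentration of competitor accessible in a form the clone recognises.

Escape is likely if Kd is large, but also if A is small. We never measured A. Other milk components might mask a protein, or its conformation might differ once purified and immobilised, although neither explanation is proven. Survival therefore cannot establish weak binding, and omitting milk proteins from the controls leaves Kd unknown. The procedure follows from this.

1. Shared epitopes are likeliest among relatives, so list all blocker proteins and compare folds as well as sequences. In milk, this identifies α-lactalbumin.
2. Surviving milk binders may give signal without target, so compare lysozyme and milk-only wells by phage ELISA for every round. High background strengthens the suspicion.
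3. The missing quantity must be measured directly, so test purified bovine α-lactalbumin first, recording whether it is calcium-depleted. This step matters most, because a survivor can bind it as tightly as lysozyme.
4. Stickiness could also produce binding, so add bovine serum albumin and, if there is room, charge-matched cytochrome c. Negative results on these cannot replace step 3.
5. Comparison requires matching curves, so titrate against homologue and target in twofold steps from about 0.08 to 10 µM, extending downward upon saturation. Test unrelated proteins at 10 µM.
6. Binding might predate selection, so run the parent scaffold on everything.
7. Selectivity is relative, so report Kd(α-lactalbumin)/Kd(lysozyme) using one orientation and model. A value near one means no discrimination. Constants above 10 µM are approximate, and oligomers on dense surfaces give apparent values.

Homologue binding with negative controls points to a shared epitope. If the ratio is too low, switch blocker, counter-select with α-lactalbumin and remeasure. The evidence is too thin to predict how many clones will be affected, so test all three.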